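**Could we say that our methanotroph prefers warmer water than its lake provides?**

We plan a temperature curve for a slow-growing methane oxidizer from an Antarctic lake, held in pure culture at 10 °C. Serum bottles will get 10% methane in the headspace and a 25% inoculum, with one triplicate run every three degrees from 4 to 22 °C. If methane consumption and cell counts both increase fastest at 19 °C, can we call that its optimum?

**Best answer**

Look at how little ancestry your measured cells will have at the test temperature. An optimum implies a pace that can be kept up, but newly shifted cells begin with machinery made under the old conditions. If the new ones erode it bit by bit, early growth will flatter them.

Regrowing to the stock's density from a 25% inoculum takes two doublings. The counts would confirm that cells from 10 °C can divide at 19 °C, without showing that they can go on doing so. You might overstate the optimum, and with it the benefit of a warmer lake.

In a cold-adapted ammonia oxidizer, the temperature with the best start can prove unsustainable, with rates still dropping at the third passage. Heat damage probably accumulates, although this hasn't been demonstrated. For your methanotroph, that is grounds for a check, and until then I would write only "fastest initial growth".

Keep 16, 19 and 22 °C going beside a 10 °C control for three passages or more. Use the same dilution each time, and transfer after the same amount of methane has been consumed. If rate or yield keeps declining relative to the control, discard that temperature, and bring in 13 °C if all three fail. Leave about a year if the cold bottles are very slow, and reserve "optimum" for the fastest temperature with a level trend.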